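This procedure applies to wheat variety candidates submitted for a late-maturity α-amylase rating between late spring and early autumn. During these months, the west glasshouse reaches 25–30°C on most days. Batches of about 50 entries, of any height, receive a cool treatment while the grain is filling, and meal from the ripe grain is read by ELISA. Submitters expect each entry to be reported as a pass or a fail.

Most people would first set the threshold from Halberd, Maringa or Chinese Spring. However, these tall 7B (LMA-1) standards can become positive when cooled after warm growth, allowing susceptible entries through.

1. Sow Hartog and Janz as negatives, because they normally remain low after cooling. Add tall and semi-dwarf susceptibles to demonstrate induction.
2. Replicate all controls, cooled and uncooled, to expose any response. Cool them with the entries about 28 days after anthesis, and record the drop.
3. Verify each batch, since reputation is no guarantee. Repeat it unless cooled negatives resemble uncooled ones and cooled susceptibles read distinctly higher.
4. Set the threshold at the cooled negatives' mean log optical density plus three standard deviations. Validate this convention against known cultivars.
5. Use tall standards only to track baseline and severity. Other laboratories report varying behavior, so check whether ours rise.
6. Retest marginal tall failures, because semi-dwarf negatives can be strict.
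7. Confirm summer-only failures without cool treatment, at 22–23°C days and 15°C nights, because summer induction can change the order of entries.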